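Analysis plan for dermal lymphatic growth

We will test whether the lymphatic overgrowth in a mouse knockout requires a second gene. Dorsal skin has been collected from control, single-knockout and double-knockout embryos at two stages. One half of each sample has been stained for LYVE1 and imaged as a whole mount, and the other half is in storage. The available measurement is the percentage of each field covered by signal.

Cell identity will be assigned before genotypes are compared. LYVE1 also marks macrophages, so their accumulation could preserve the stained area even if lymphatic overgrowth were abolished. We will co-stain stored skin for LYVE1, PROX1, CD31 and F4/80. In single optical sections, PROX1-positive, CD31-positive endothelium will be counted separately from F4/80-positive macrophages, including any lodged in vessel walls. Both stages will be examined, and signal that emerges late only in double knockouts will be flagged as a possible second source. Only verified lymphatic endothelium will enter the test of genetic dependence.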